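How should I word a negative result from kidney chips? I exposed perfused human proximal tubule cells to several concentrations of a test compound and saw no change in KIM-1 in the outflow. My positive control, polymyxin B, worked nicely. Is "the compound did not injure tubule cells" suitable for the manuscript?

For now, write "KIM-1 release did not increase at the nominal concentrations, and injury was not determined." Cells have to make and shed this protein, and some damage fails to prompt that. Even ten times a concentration that kills cells can give nothing while polymyxin B responds normally. Few examples are documented, so check your own compound directly.

Repeat the full exposure and stain all doses and controls in the chips, since short plate assays can miss the damage. Use 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342, perfused for 20 minutes at 5 μL/min and incubated for 10 minutes at 37 °C. Image at least three random regions per tubule. Each chip contributes one viability percentage, 100 × (nuclei − dead cells) / nuclei.

Then show that the compound arrived, using LC–MS/MS for parent and metabolites in inflow, outflow and lysates.

More death than vehicle means the marker missed an injury. Negative direct measures with confirmed exposure, preferably in several donors, justify "no detectable injury."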